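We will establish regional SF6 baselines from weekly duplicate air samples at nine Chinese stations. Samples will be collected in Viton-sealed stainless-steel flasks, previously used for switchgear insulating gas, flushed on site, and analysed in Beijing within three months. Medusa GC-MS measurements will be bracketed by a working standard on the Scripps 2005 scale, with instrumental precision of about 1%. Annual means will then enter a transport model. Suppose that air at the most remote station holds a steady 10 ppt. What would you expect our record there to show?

SF6 is inert and normally stores well for months in clean stainless steel. However, it dissolves in elastomers such as Viton and slowly diffuses back out. These flasks held switchgear gas, which is essentially pure SF6, about a hundred billion times the ambient mole fraction. Flushing replaces the gas inside but does not empty the seals, which will keep releasing SF6 after closure.

A few litres of air at 10 ppt contain only roughly 0.2 ng of SF6, so even a nanogram released would overwhelm the sample. Bracketing standards and 1% precision cannot correct contamination inside the flask.

I would expect the remote record to read well above 10 ppt, possibly by orders of magnitude, with poorly agreeing duplicates and dependence on flask history and storage time. It might also drift downward as the seals become depleted. Annual averaging would retain the positive bias and corrupt the modelled emissions. Use new flasks and valves never exposed to concentrated SF6, and verify them by storing air of known composition for three months.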